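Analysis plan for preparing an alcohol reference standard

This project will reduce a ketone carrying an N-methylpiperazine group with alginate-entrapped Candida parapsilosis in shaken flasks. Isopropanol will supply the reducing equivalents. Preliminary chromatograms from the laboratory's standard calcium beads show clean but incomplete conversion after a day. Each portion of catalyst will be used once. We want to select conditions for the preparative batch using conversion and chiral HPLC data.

Conversion data of this kind arise from cells working inside a gel whose crosslinking ion can itself influence catalysis. A low value from calcium beads therefore need not mark the limit of the yeast. Fresh zinc beads can reduce slow, amine-bearing ketones substantially further, despite spending half a day in zinc chloride. Their weakness is faster decline on repeated use, so zinc is the leading candidate for this project.

**Preparation.** Sodium alginate (0.8 g) will be dissolved in water (40 mL) at 50 °C and cooled. Lyophilized cells (4 g in 20 mL water) will be stirred in for one hour. Equal portions will be dropped into chilled zinc chloride or calcium chloride, each at 2% w/v, to give beads of 1.5–2 mm. A 12-hour cure will be followed by three washes with 50 mM Tris, pH 7.5.

**Reactions.** Replicate flasks will contain 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol, and will be shaken at 30 °C. We will use the target ketone itself, because a fast model substrate would hide the difference between ions. Free-cell controls will have identical biomass and ketone concentration.

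**Analysis.** Samples will be drawn at 2, 4, 8 and 24 hours. Percent conversion will be calculated from calibrated concentrations as 100 × alcohol / (alcohol + ketone). The primary outcome is zinc conversion minus calcium conversion at 24 hours.

**Decision.** Zinc will go forward if its lead exceeds the replicate scatter and the enantiomeric excess meets specification. If extended reuse becomes necessary, calcium will be the starting choice.

**Limits.** The expectation favoring zinc rests on one strain and few replicates, which is why we will check it directly. A lead would not establish a mechanism, since support of the yeast's zinc-containing reductase and altered gel permeability could each explain it.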